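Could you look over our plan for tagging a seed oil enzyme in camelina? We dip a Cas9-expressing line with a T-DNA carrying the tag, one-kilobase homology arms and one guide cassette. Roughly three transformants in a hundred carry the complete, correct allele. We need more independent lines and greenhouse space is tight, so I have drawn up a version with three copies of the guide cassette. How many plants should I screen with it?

The usual way to push yield is to add guide cassettes, but a guide that already gives a few percent precise knock-ins may cut no better with extra copies. Precise yield can instead fall severalfold, whether the added guides are identical or different. Junction PCR can stay just as positive and hide the loss.

I would scale up your existing construct. With a precise rate p, about 3/p transformants give a 95% chance of at least one event. For you that is 100 plants, yielding three events on average. Count a plant only when primers outside both arms amplify the correct full-length allele. Save multiple cassettes for loci where single guides target poorly.

This advice rests on limited Arabidopsis evidence, and results differ between labs, so check it in camelina before adopting the new version. Transform both constructs side by side, measure indels, and record junction-positive and precise plants separately. Compare the precise counts with Fisher's exact test, bearing in mind that a handful of events gives only an uncertain ranking.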